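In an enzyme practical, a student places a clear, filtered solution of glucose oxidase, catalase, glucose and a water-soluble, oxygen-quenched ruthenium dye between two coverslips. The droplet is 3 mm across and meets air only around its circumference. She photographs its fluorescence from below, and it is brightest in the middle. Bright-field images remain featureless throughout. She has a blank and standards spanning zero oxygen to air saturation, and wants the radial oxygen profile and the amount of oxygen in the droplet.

Question 1. What would be lost by rushing to blank out the centre and label it anoxic?

Answer. Valid measurements would be replaced with an assumption, and any oxygen remaining there would be missed. Excluding the centre makes sense in dense bacterial droplets, where oxygen-starved cells stop swimming and coat the lower glass. That coating weakens the signal and masquerades as oxygen. This sample is a clear solution of dissolved enzymes, with nothing to settle, as the featureless bright-field images bear out. She should convert the full image in the normal way.

Question 2. How does she obtain the profile and the total?

Answer. She first subtracts the blank from all images, including the standards. She then locates the droplet's outline and averages intensity in concentric bands from the circumference to the centre. Dividing each average by the air-saturated signal gives F, and dividing the oxygen-free signal by the air-saturated one gives F₀.

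If her standards follow a straight Stern–Volmer line, each band's fraction of air saturation is c/c_sat = (F₀/F − 1)/(F₀ − 1). Otherwise, she interpolates along an empirical calibration curve. Multiplying by the saturation concentration at her working temperature gives absolute concentrations, which she plots against position. Finally, she multiplies each concentration by its band's area and the droplet's thickness, and sums over every band, including the central one.

Question 3. How should she interpret the bright middle and the darker edge?

Answer. Both can be taken at face value. Oxygen quenches the dye, so the middle holds the least oxygen. This is expected, since the enzyme consumes oxygen as it diffuses inward and none enters through the glass. The edge holds the most, although slow transfer from the air may keep it under saturation, so she should report whatever value the calibration gives there.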